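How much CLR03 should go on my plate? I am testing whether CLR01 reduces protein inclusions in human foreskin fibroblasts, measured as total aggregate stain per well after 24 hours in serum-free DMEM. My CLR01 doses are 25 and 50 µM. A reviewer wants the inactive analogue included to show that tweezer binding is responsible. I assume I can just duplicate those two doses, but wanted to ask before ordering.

Find out how much CLR03 your cells tolerate, and match the compounds only inside that range. Until you know, stay at or below 16.7 µM, adding both at, say, 7.5 and 15 µM.

Although it is called inactive, CLR03 can be harder on these cells than CLR01, which should leave viability intact at 50 µM. Lost cells take their inclusions with them, so your control could appear to clear aggregates and make a specific effect look nonspecific.

The 16.7 µM figure has little evidence behind it, so check it with your own seeding density, DMEM and timing. Run each compound up to 50 µM, with several steps above 15. Use MTT plus a nuclear count, since MTT alone reflects metabolism, and choose your cutoff in advance, such as 90% of vehicle. If CLR03 passes everywhere, duplicate your doses as planned.

Otherwise, keep 25 and 50 µM CLR01, track viability, and judge any unmatched dose against vehicle. Low-dose CLR03 cannot stand in as its control. If inclusions decline only there, tell the reviewer that the role of binding is still untested.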